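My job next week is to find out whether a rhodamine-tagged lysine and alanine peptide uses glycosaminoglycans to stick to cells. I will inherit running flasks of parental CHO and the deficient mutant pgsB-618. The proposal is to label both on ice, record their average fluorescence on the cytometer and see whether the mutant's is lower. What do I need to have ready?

An average blends every cell in the flask, including any that still make heparan sulfate. Such cells can lurk in an early mutant stock and dominate within weeks, so my peptide could seem indifferent to sugars it really binds.

I therefore need anti-heparan sulfate antibody, a viability dye and a secondary-only tube. I'll stain both lines at next week's passage, an hour after trypsinising, and check that the parent is positive and the mutant histogram wholly negative. A mixed flask gets subcloned or swapped for verified cells before I interpret any binding.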